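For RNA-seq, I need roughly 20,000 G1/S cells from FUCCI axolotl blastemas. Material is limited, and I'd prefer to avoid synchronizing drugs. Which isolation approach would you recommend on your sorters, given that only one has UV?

I'd sort live double-positive cells on the UV sorter with Hoechst, provided it has 488 and 561 nm lasers. Axolotl FUCCI can also be double positive at G2/M, so you need DNA content to isolate G1/S.

1. Pool stage-matched blastemas, dissociate in Liberase at room temperature for 30 to 45 minutes, and filter at 70 µm. Stain with Hoechst 33342 (try 10 µg/ml for 30 minutes).
2. Gate using nontransgenic tissue and a far-red viability dye. Exclude doublets strictly, since they mimic double positives. Keep double positives with near-2C DNA.
3. Use a 100 to 130 µm nozzle at low pressure, with cells in 0.7× PBS plus BSA.
4. Collect into TRIzol LS for low-input library preparation.

Pilot one blastema first. The G2/M overlap may not hold everywhere, so check for 4C double positives. If they're negligible, the non-UV sorter will do. At 5% double positives and 50% recovery, you'd need 800,000 cells, and more if some are G2/M, although 2,000 sorted cells per replicate can suffice with Smart-seq.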